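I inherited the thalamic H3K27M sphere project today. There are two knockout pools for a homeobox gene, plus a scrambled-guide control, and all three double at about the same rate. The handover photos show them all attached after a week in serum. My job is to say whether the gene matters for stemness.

A week is too soon for me to tell. Controls also flatten and die back, and the difference may lie in which cultures recover. I'll seed a million serum-naive cells per T25 in 10% FBS, return floaters at each feed, and count re-emerged spheres in ten random fields at weeks four to five. Regrowth confined to controls would support a role for the gene, while no regrowth anywhere would settle nothing. I'll also blot spheres and attached cells separately, because attached controls can silence the gene and pass for knockouts.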